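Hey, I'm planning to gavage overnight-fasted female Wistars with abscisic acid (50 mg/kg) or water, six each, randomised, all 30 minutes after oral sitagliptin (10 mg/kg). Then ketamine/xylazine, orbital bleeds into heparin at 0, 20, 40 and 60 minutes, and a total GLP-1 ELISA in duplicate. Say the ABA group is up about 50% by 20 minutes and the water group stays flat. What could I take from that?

Let's go through what else each step does to these rats, starting with sitagliptin. It preserves active GLP-1, so could it manufacture the rise? Both groups get the same dose at the same time, and the water group stays flat. We're also measuring total GLP-1, which counts both the intact peptide and its DPP-4 product, so shifting between those forms shouldn't create a 50% increase. If anything, preserved active peptide feeds back to restrain secretion. The drug could alter the size of the response, but there is little reason to think it creates one.

Next we have the anaesthesia and sampling. Ketamine/xylazine slows gastric emptying, suppresses insulin and raises glucose, while repeated orbital bleeds add stress and some haemodilution. Heparin doesn't stop proteolysis, but the DPP-4 cleavage is already covered. All of this is shared between groups, and the flat controls show that it isn't driving GLP-1 up by itself. Slower emptying would more likely delay or blunt our signal, though the anaesthetic does rule out easy conclusions about glucose control.

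Then we have the gavage, where water matches the volume and handling but not the acidity. For a 200 g rat we're giving 10 mg of ABA, roughly 40 µmol of a weak acid, into a stomach that is already acidic. That is a small acid or osmotic load with negligible calories, so it is an unlikely explanation. If we need alkali or a cosolvent to dissolve it, we should match the control vehicle accordingly.

So, provided the difference stands clear of the scatter among animals, we can conclude that oral ABA raises circulating total GLP-1 by about 50% within 20 minutes in fasted, sitagliptin-treated, anaesthetised female rats. Increased secretion is the likeliest explanation. We haven't shown that ABA acts directly on L cells, or that the rise would be the same size in conscious rats without sitagliptin.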